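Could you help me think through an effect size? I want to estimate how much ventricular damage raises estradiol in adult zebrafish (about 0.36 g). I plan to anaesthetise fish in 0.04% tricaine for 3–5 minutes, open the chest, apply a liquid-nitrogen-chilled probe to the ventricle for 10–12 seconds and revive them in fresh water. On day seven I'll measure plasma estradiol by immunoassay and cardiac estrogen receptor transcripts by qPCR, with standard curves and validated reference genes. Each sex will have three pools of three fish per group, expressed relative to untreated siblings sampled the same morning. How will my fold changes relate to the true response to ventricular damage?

I start with what the ratio compares. The injured fish have been anaesthetised, handled, cut through the body wall and pericardium, and frozen on the ventricle. Their siblings have had none of this. The fold change therefore contains the response to the whole operation, and standard curves and reference genes can't separate its parts.

Would the other parts still matter on day seven? I doubt that a few minutes of tricaine would, since it clears quickly. The chest wound is different, because it is substantial for a 0.36 g fish and is still healing at a week. Inflammation, stress and altered feeding can all affect gonadal steroid production, and plasma estradiol reflects the whole animal. Opening the pericardium also provokes a response in the heart itself, so cardiac transcripts aren't insulated. The contribution needn't be large to matter. As an illustration, if surgery alone gave 1.5-fold and the full procedure gave 2-fold, ventricular damage would account for only about 1.3-fold.

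I also consider that a day-seven ventricle contains more leukocytes, fibroblasts and activated epicardium, and less muscle. Receptor transcripts could shift through cell composition alone. That is still a real tissue response to damage, so it only limits claims about upregulation within individual cells.

I would expect your fold changes to measure surgery plus cryoinjury, and most likely to overstate any rise due to ventricular damage itself. They aren't a strict upper bound, because surgical stress could suppress estradiol, particularly in females, and the size of the bias can't be recovered from these two groups. I would add shams of each sex, with the same anaesthesia, chest and pericardial opening, and an unchilled probe, sampled on the same morning. Injured over sham then estimates the effect you want, while sham over untreated shows what the operation contributes.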